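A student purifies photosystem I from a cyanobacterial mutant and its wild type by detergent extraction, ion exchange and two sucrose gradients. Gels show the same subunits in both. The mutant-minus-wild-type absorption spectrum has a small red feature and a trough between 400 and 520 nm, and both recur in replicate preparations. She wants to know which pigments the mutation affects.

**Does the trough show that the mutant lost a carotenoid?**

Not yet. Loosely bound carotenoid can survive this purification unequally, and a wild-type excess gives the same trough. Replicates repeat any consistent carryover, while HPLC counts loose and integral pigment together.

**What should she do next?**

She should test whether the trough survives further purification. She dilutes both samples twofold with sucrose-free buffer, runs them in parallel on fresh 10–30% sucrose gradients in 0.05% dodecyl maltoside, and remeasures the same oligomeric band. She divides each baseline-corrected spectrum by its 550–750 nm area and multiplies by its chlorophyll count per monomer. Then she overlays the mutant-minus-wild-type differences from before and after.

**How should she read the overlay?**

If the trough vanishes while the red feature holds, it came from loose pigment. If it only shrinks, she runs another gradient, since three are not proven to suffice. A changed red feature suggests damage or free chlorophyll. Only stable features exceeding the variation between wild-type preparations are candidate mutation effects, and a persistent carotenoid difference needs confirmation by pigment analysis of the repurified material.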